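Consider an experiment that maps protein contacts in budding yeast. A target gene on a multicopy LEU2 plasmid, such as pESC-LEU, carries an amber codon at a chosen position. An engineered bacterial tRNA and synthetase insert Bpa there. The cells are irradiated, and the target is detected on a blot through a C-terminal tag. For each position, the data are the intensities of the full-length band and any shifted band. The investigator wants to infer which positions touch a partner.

To give a shifted band, a ribosome must reach the amber codon, insert Bpa, and finish a protein that then reacts with its partner. Approximately,

S = N × b × c,

where S is the amount of cross-linked product, N is the number of chains reaching the codon, b is the fraction receiving Bpa, and c is the chance of cross-linking. Only c carries information about contact. A small S therefore says little unless b is adequate.

Leaving the marker alone assumes that it has no bearing on b. However, pESC-LEU carries tRNA3-Leu beside LEU2, and this gene is reported to lower incorporation greatly. Since every mutant shares the backbone, the whole panel is at risk, and the repair belongs before mutagenesis.

1. Locate the gene by sequence. It begins 463 nucleotides upstream of the LEU2 start codon in pESC-LEU. Search other LEU2 vectors too.
2. Establish that its HpaI and SfoI sites are unique, cut out the segment between them, and recircularize the purified blunt backbone. Failing that, delete the gene by inverse PCR, leaving the LEU2 promoter intact.
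3. Confirm the junction sequence and leucine-independent growth.
4. Put the target and its own promoter in place of the galactose promoters, ending with triple FLAG and a non-amber stop.
5. Derive single-amber mutants, retaining the parent.

The controls follow from the same reasoning. Total full-length protein is roughly N × (b + r), where r is readthrough with natural amino acids. Neither that protein nor complementation proves incorporation, so compare pilot cultures with and without 0.5 mM Bpa. Before interpreting negatives, require a known contact to shift only with Bpa and 365 nm light (about 54 kJ per square meter over 15 minutes on ice). Even then, c reflects a reach of only about 3 angstroms.

The effect on b rests on qualitative evidence from one vector, and its mechanism is unsettled. Running an identical amber construct on original and repaired backbones measures it.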